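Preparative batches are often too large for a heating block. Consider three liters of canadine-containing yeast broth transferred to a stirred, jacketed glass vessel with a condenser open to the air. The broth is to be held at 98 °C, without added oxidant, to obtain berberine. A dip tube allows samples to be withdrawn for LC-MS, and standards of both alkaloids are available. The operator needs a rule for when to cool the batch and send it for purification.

Most operators would first try cooling the vessel once the starting material is largely consumed. Here that rule can sacrifice most of the attainable product. Canadine is removed within hours, whereas berberine accumulates much more slowly, probably by way of partly oxidized species. At small scale, a 36-hour hold can deliver roughly fourfold more than a four-hour hold.

Base the endpoint on berberine. Before warming the jacket, determine the molar concentrations of canadine (S0) and berberine (P0). Schedule about 36 hours, with room to extend, and keep stirring, liquid volume and air access consistent. Measure berberine (P) in replicate withdrawals at 4, 12, 24, 36 and 48 hours. Cool the batch when widely spaced withdrawals show no increase beyond replicate error, and record (P − P0)/S0 as the net yield. Only then should unaccounted material be entered as loss.

Experience with this conversion is limited, and 36 hours is not an established optimum. Yields vary from about one third to about 80%, so repeat the sampling whenever the vessel, aeration, medium or temperature changes.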